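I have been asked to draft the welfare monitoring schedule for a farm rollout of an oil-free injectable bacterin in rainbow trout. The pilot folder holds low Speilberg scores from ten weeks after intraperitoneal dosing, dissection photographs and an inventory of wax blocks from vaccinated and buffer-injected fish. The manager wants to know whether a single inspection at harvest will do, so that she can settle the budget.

Before cutting inspections, I need to know what the pilot ruled out. It shows little adhesion at week ten. It leaves pigmentation open, because that enters the scale only at grades 5–6, whereas trout can have it with no adhesions, even without oil.

My first job is therefore to give the photographs two independent scores, for pigment and for adhesions, using 0 for none, 1 for single, 2 for moderate and 3 for extensive. I need views of the fat under the injection site, and affected/examined counts for both groups.

Those scores will still tell me nothing about fluid or fibrin. I will order martius scarlet blue alongside hematoxylin and eosin, including control blocks because some fibrin is background.

Nothing in this folder can exclude early swelling that resolved. I will budget for checks at roughly three and ten weeks, with controls, recording distension before opening and fluid afterward. Those dates rest on slight evidence at 15 °C, so our first batches must test them. I cannot yet justify harvest-only inspection, nor assume that small spots mean suffering.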